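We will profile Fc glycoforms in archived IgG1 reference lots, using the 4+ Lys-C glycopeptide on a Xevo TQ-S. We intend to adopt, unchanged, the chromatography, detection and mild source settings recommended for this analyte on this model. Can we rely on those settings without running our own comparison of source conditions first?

Yes. At 0.15 mL/min in 0.02% TFA, using 350–450 °C, 400 L/h desolvation gas and 3 kV gives negligible in-source fragmentation without sacrificing m/z 138 sensitivity. A preliminary comparison is needed when the instrument, peptide or chromatography differs. Fragmentation here falls with heat, gas and, more weakly, capillary voltage, so a flat cone ramp would verify nothing. We will adopt the settings and report fragmentation from the sample runs as D/(D + P), where P is a sialylated parent's area and D is the coeluting area lacking one sialic acid, with the native form resolved.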